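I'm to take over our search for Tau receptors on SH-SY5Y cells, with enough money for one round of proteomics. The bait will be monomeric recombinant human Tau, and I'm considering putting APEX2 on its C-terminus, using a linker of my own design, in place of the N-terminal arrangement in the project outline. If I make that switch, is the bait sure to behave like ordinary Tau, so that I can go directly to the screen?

No. The switch is right, but it doesn't let me skip the check.

Following the outline could waste our only run. APEX2 at the N-terminus can leave Tau unable to bind these cells, even with the heparin-binding repeats far along the chain, and I would be looking for receptors with a bait that washes away. The C-terminal fusion does bind, efficiently and dose-dependently. That doesn't promise normal affinity or a full set of partners, and my linker and my batch will both be new. Nor can I design around the cause, since it hasn't been pinned down.

I need four sets of wells: fusion, untagged Tau, free APEX2 and untreated. I'll match the proteins at about 200 nM, allow 30 minutes at 4 °C, wash cold, and blot the retained material with the inputs alongside.

If the fusion falls well short of untagged Tau, I'll check that it's intact, then rework the tag's placement or size and retest. If it matches untagged Tau and exceeds free APEX2, I'll spend the proteomics money.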